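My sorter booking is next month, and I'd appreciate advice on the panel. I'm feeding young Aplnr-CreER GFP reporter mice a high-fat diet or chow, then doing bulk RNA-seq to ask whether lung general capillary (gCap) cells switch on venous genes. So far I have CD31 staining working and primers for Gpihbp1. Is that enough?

Sorting CD31⁺ GFP⁺ cells and checking Gpihbp1 is the usual approach, but labeled venules pass both tests and could mimic your predicted effect. Roughly 4% of labeled cells occupy veins and arteries. Imaging may miss the smallest vessels, and sort purity is unmeasured, so call that population gCap-enriched.

For your question, pilot an additional CD157⁻ Kit-high gate with fluorescence-minus-one controls. Trust it only if Slc6a2, Amigo2, and Gja5 drop relative to the parent population. Check both diets, and confirm any induction in sections, since this gate could discard capillary cells that become vein-like.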